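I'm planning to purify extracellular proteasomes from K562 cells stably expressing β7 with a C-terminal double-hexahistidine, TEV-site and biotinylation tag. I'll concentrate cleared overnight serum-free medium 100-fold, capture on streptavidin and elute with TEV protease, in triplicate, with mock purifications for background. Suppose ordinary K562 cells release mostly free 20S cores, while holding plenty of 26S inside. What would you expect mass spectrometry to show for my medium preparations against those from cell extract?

Tagged β7 is incorporated into the core, so it should retrieve free 20S and capped particles alike. The first question is whether the tag makes these cells unrepresentative. The β7 C-terminal tail helps join half-proteasomes, and a bulky extension could reduce incorporation. To change the comparison, however, it would have to largely prevent assembly or 19S binding. The tail lies near the middle of the barrel, away from the cap-binding α rings, and C-terminal β-subunit tags are generally compatible with 26S purification. A major distortion is unlikely.

The second question is whether handling changes the cap content. The 26S complex tends to dissociate without ATP or in high salt, so the extract needs a mild buffer with ATP, magnesium and glycerol. Any 26S released overnight could also lose its caps in the medium. That limits what the experiment alone can prove about the form at release, but under the stated assumption it only reinforces the expected difference. Conversely, leakage from dead cells would need to supply a substantial share of the captured particles, with caps intact, to erase that difference.

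Free biotin in the medium could also compete for capture. Ultrafiltration does not concentrate it, though, so roughly 99% leaves in the filtrate, and the remainder should be manageable with ordinary excess resin.

Both preparations should therefore show all seven α and seven constitutive β subunits, strongly enriched over their mocks. The extract should also contain abundant 19S ATPases (PSMC1–6), non-ATPase subunits such as PSMD1 and PSMD2, and some associated factors. In the medium preparations, 19S subunits should be absent or at trace levels, although small amounts of PA200 or PA28 may appear. Normalised to core signal to allow for the lower yield from medium, the 19S-to-20S ratio should be much lower than in extract.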